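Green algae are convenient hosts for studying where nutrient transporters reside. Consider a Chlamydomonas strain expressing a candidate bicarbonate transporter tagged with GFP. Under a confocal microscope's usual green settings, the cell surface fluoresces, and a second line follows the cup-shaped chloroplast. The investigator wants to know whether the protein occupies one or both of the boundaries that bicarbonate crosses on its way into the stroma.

Localization begins with identifying the emitter. A chloroplast's own fluorescence can appear as a green border, so neither a membrane-like shape nor chlorophyll's red emission maximum proves that a tag is present.

First, image the parental strain under identical conditions. The artifact is documented only qualitatively, in a few leaf-cell preparations, and its strength in an alga must be checked directly.

Next comes the most informative measurement, a green-channel lifetime image. Select the border, the chloroplast interior and a labeled surface region clear of the chloroplast. GFP generally has a lifetime of 2–3 ns, whereas chloroplast background tends to be shorter-lived. A border lacking the surface GFP's lifetime is treated as autofluorescence. Spectral unmixing against GFP and parental chloroplasts can substitute.

Then scan wavelengths for the best contrast, starting near 482 nm excitation and 525–542 nm detection. A border that vanishes while the surface stays bright indicates background.

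Only verified GFP warrants marker or immunogold work to identify the membrane. Even confirmed envelope residence leaves bicarbonate transport to be tested separately.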